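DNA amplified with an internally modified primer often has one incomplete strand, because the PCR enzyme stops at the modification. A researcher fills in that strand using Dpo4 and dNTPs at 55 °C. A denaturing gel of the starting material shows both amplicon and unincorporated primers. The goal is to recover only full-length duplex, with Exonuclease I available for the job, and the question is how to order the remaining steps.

At 37 °C, an unused primer has two competing fates. Exonuclease I can destroy it, or it can pair with another primer and be extended by Dpo4. Extension yields a duplex that escapes digestion, so dimers persist however long one waits.

Since neither rate is known, make extension impossible. It requires polymerase and dNTPs, so remove both by column immediately after fill-in, restore magnesium-containing buffer, and then digest. Direct addition is justified only when primers are already undetectable. Experimental support is sparse, so look for new short products by PAGE.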